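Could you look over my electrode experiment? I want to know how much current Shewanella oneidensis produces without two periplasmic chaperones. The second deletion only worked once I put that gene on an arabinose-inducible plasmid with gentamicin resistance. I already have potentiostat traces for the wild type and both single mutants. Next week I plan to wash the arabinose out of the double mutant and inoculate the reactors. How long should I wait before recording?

Before choosing a waiting time, find out whether the strain can live without that plasmid. Deletions can fail through skewed recombination or slightly slower growth. After washing, leaky chaperone expression could sustain current, and gentamicin or plasmid burden could distort it.

Freeze a stock, then carry several cultures through daily 1:1,000 transfers in plain LB for several days. Include wild type with the plasmid as a control. Plate each transfer and save the first gentamicin-sensitive colonies. Check both deletions and plasmid loss by PCR, including primers within the supplied gene.

Sequence those clones, your present strain and its parent. If another gene has changed, express an intact copy in a cured clone and verify expression. Poorer growth suggests a suppressor. Also knock it out alone in the parent and measure current.

Run the reactors with plasmid-free strains and neither additive, tracking growth too.

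Success has little precedent and is not guaranteed. If only the control loses the plasmid, or cured cells are very sick or suppressor-dependent, use your washout, quantify the remaining chaperone and report it as depletion.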